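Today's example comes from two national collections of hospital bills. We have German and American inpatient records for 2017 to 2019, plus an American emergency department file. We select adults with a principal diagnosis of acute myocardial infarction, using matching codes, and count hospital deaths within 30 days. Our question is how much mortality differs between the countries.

Picture a man who dies forty minutes after arriving. Germany normally bills him as an inpatient. America may bill him as an outpatient, so he never enters your calculation. Despite your matching codes, Germany looks worse for having counted him.

Such patients are few, but all of them die. Missing one case in two hundred can mean missing a tenth of the deaths.

So establish each country's billing rules, and tabulate deaths by length of stay, looking for a shortfall on day zero. Calculate D/N, inpatient deaths over inpatient cases. Then count American emergency deaths without admission that list infarction first, call them E, and calculate (D + E)/(N + E). Do not add people transferred or released alive. Without that file, you would remove all same-day stays, fatal or otherwise, in both countries.

Keep transfer rules fixed, standardize by age and sex, and report the ratio before and after correction. Whatever gap remains does not prove worse care, since severity, coding, length of stay and prehospital deaths may also differ.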